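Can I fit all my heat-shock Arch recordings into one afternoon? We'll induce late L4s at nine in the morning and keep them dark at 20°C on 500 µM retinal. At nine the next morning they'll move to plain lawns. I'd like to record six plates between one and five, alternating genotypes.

A delay between removing a cofactor and testing its protein is risky if the protein is still to be made, since the leftover supply may vanish first. Worms taken off retinal at heat shock show essentially no paralysis, probably because their free retinal lasts about 6 hours and Arch needs about 12.

Yours, however, will feed for a full 24 hours after induction, so their Arch will have accumulated and loaded before the move. In that state it keeps working for at least another day without retinal. Your last recording is only eight hours after transfer. Book the afternoon and record all six plates as planned.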